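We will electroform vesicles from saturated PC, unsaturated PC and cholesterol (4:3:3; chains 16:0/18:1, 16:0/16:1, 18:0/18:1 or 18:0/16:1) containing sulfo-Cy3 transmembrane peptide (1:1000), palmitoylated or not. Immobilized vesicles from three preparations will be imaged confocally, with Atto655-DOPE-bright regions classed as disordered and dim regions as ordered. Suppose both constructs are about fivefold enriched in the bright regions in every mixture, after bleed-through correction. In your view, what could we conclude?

The phase assignment rests on Atto655-DOPE, whose two unsaturated chains strongly favour disordered membrane. Reversal in these mixtures is implausible. The dye can also accept energy from Cy3, which bleed-through correction would not undo, but at trace labelling the quenching should be small and would understate enrichment in the bright phase. Sulfo-Cy3 is hydrophilic and should remain mostly in water, so it is unlikely to supply the roughly 4 kJ/mol behind a fivefold preference.

Electroformation requires warming above the saturated lipid's melting point, and heat, electrodes and later illumination can oxidize unsaturated chains. Immobilization can also rearrange domains near the contact surface. Under ordinary conditions these effects shift boundaries or contrast modestly, and they are unlikely to reverse partitioning in all four mixtures, particularly when measured at the vesicle equator.

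Handling could also hydrolyse a palmitoyl thioester, making the constructs identical. Most of the palmitate would have to be lost to conceal a strong effect. That is unlikely over a few hours in near-neutral solution without thiols or hydroxylamine, and mass spectrometry could confirm retention if conditions were harsher.

The straightforward reading therefore holds. Both peptides prefer the disordered phase, with an ordered-to-disordered partition coefficient of about 0.2, and palmitoylation is insufficient to shift that preference detectably across the chain combinations tested. This fits the cost of inserting a helix into tightly packed, cholesterol-rich lipid. The conclusion applies to this peptide in these model membranes and leaves open a role for palmitoylation in cell membranes, where packing differences between domains are smaller.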